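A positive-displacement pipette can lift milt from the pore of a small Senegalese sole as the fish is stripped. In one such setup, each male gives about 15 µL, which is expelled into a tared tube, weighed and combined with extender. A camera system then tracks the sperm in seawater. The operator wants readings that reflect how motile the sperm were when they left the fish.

Stripped sole milt almost inevitably includes urine, which appears to start activating sperm on contact. Damage therefore grows with time spent undiluted, whatever the instrument, and weighing lengthens that time. Since the urine cannot be removed, remove the delay. For an expected yield E, first aspirate P = 4E of extender, here 60 µL, then draw each drop, urine included, into it and mix gently. Measure the total T afterwards. The milt volume is M = T − P, and the extender still needed is 4M − P. If that is negative, record the dilution factor T/M.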